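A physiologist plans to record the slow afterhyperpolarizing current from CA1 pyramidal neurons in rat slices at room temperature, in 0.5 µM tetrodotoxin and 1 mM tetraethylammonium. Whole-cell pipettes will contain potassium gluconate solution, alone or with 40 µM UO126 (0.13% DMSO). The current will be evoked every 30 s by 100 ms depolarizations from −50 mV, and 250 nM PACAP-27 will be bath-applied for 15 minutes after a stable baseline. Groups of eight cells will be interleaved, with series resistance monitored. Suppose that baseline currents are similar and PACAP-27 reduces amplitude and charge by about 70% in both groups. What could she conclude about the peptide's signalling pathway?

She could reasonably conclude that PACAP-27 does not need the MEK–ERK pathway to suppress the slow afterhyperpolarizing current under these conditions.

UO126 inhibits MEK1 and MEK2, the kinases that activate ERK. If that route carried much of the signal, the inhibitor should have blunted the 70% reduction. A negative result does raise the question of whether enough drug reached its target. However, 40 µM is several hundred times the concentration that half-inhibits the isolated enzymes, and above the 10–20 µM usually applied to intact cells. A small molecule reaches the soma and proximal dendrites within minutes, and the pipette supplies it throughout the baseline and peptide application, so inadequate inhibition is an unlikely explanation.

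The similar baseline currents suggest that neither the inhibitor nor its 0.13% DMSO appreciably affects the current itself. Stable baselines and monitored series resistance make recording drift a poor explanation for so large a fall, and interleaving spreads differences between slices across both groups.

Eight cells per group could miss a small ERK contribution, but a dominant one should be evident. The experiment does not identify which pathway is responsible. Because PACAP receptors raise cAMP, and protein kinase A suppresses this current, that kinase is the natural one to test next.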